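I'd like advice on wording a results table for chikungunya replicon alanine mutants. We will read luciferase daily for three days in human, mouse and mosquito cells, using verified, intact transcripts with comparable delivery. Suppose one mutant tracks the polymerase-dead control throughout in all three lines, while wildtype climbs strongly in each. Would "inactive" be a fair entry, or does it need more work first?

Curves like that arise when incoming RNA is translated but never detectably copied, leaving the same fading signal as the polymerase-dead transcript. Sequencing the RNA from cells becomes necessary when a mutant gives replication signal in some lines, since wildtype genomes may be supplying it. Yours would stay at baseline everywhere, so there is no replication signal to credit to the wrong genome. Strong wildtype amplification also shows that each line supports the assay.

Present the mutant beside both controls and enter it as inactive in all three lines under these conditions.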